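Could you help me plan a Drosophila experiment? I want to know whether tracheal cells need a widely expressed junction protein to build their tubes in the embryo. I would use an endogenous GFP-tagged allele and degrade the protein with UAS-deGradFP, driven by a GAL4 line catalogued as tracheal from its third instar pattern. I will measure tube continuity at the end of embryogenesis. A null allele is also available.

Find out where that GAL4 line is active in embryos before you interpret any broken tubes. Its catalogue description comes from days after the tubes form. If it also removes protein from the epidermis or mesoderm, you could blame the trachea for a defect that starts next door. Such mismatches occur in C. elegans, where existing reporters for the excretory cell promoters pgp-12 and glt-3 also mark other embryonic tissues. Your line could turn out either way.

1. Cross the very same GAL4 insertion to a fast-maturing nuclear reporter, using your experimental dosage and temperature. Image whole embryos from before tracheal specification through your scoring stage. Give this step the most care, since the conclusion rests on it.

2. If other tissues express it, choose another tracheal driver and examine it in the same way. Mosaic analysis is an alternative where you can obtain suitable clones.

3. Compare hatching and tracheae in flies carrying only the tagged allele with those in untagged flies. A tag can cause trouble without any driver, so resolve any defect before going on.

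4. Set up driver-only controls, including GAL4 with deGradFP but no tagged target.

5. In experimental embryos, confirm that the protein is lost from tracheal cells and retained in the surrounding tissue, and note when the loss occurs.

6. Repeat with the tagged allele over the null. A more severe phenotype suggests that depletion was leaving functional protein.

7. Score early and late events separately. If tubes begin normally and fail later, degradation could simply have been slow or partial, so leave an early role open.

With the catalogue description alone, a defect would be compatible with a tracheal requirement. A driver verified during tube formation, together with these controls, lets you state that requirement outright. Set up the reporter cross first, and choose your driver from those embryos.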